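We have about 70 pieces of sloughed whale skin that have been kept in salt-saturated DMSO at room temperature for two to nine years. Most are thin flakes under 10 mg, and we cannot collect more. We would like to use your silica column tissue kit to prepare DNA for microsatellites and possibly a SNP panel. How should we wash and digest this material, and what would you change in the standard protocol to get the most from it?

I'd use the kit with a thorough wash, a longer digestion and a small elution volume. Try it first on four to six of your larger samples, spanning the storage ages, and keep half of each piece wherever possible.

Blot each flake and wash it two or three times for ten minutes in 1 mL of TE or PBS to remove salt and DMSO, spinning before removing the liquid so you don't lose fragments. Mince it finely with a clean blade. Digest overnight at 56 °C with shaking, typically in 180 µL of lysis buffer and 20 µL of proteinase K at 20 mg/mL. If tissue remains, add another 20 µL of enzyme and DTT to about 40 mM, which loosens keratin, and continue for a few hours.

Spin out debris, and scale the binding buffer and ethanol to the lysate volume. Carrier RNA can help with the tiniest flakes, if your SNP provider accepts it. After the dry spin, elute with 40 to 50 µL of warm buffer, allowing five minutes, and collect a second elution separately in a low-binding tube.

Include extraction blanks and quantify by fluorometry. Expect variable, fragmented DNA, so favour amplicons under 200 bp, genotype weak extracts in triplicate and choose an amplicon SNP panel. If pilot yields are poor, phenol-chloroform often recovers more. Move the remaining tissue to -20 °C now.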